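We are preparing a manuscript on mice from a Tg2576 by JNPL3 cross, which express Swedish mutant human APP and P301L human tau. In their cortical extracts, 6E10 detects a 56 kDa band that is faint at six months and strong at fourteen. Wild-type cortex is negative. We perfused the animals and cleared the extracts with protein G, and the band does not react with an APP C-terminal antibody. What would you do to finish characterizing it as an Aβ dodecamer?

The usual approach is to exclude IgG and APP fragments and then credit any transgenic-specific band to Aβ, but a signal from human tau would pass all those tests. It could also grow with age. Mutant tau brain lacking human APP can give a 6E10 band around 55 kDa, although the evidence is one incidental observation in another line, with tau unconfirmed as the source.

Your priority is cortex from the JNPL3-only littermates, at matching ages and extracted the same way. Run it alongside double transgenics, Tg2576-only littermates, wild-types and synthetic Aβ. Probe replicate membranes with secondary alone and for total human tau. A negative JNPL3 lane counts only if its tau level equals or exceeds that of the double transgenics.

A band in that lane cannot be human Aβ. If it requires 6E10 and comigrates with tau, drop the dodecamer label and omit your band from Aβ totals pending identification. Avoid subtracting one lane from the other, as their tau content may differ. Then test whether tau immunodepletion removes it relative to a mock, and whether Aβ40 or Aβ42 end-specific antibodies recover it.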